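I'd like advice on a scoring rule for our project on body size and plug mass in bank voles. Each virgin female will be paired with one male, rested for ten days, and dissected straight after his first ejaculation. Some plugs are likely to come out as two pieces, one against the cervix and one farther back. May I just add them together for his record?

Yes, weigh both pieces together and credit him with the total. Ownership becomes a problem when a female mates with two males, because a plug can then contain protein from both, whether it is intact or broken. Your females each have only one partner, so everything you recover is his, wherever the break falls. You have no need for isotope labelling or for excluding broken plugs. Check that no fragment remains in the tract, then use the combined mass in your body size analysis just as you would an intact plug's.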